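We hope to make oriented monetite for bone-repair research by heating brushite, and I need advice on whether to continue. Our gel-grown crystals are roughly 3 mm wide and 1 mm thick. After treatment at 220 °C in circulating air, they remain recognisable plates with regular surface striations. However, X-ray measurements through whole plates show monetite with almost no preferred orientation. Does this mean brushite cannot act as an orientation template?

The detail that stands out is the millimetre of solid surrounding the water as it is released. Gypsum of that thickness gives nearly random product beneath an aligned skin, apparently because confined water dissolves and redeposits the interior. Air circulation does not prevent this, whereas micrometre grains preserve their orientation. Brushite needs its own test, but your plates alone cannot rule out templating.

First, crush unheated brushite to micrometre size. Crushing the finished monetite would not recover orientation already lost. Heat a thin, open layer beside intact plates, and confirm the product by weighing and powder diffraction.

Next, transfer the fine material onto carbon-coated TEM grids using absolute ethanol. Take quick diffraction patterns across several grains, checking that the beam is not changing them. A consistent monetite spot pattern across a formerly single crystal supports templating.

Finally, compare these with full-rotation pole figures from the plates, and look through a partly converted plate for cavities and disordered crystals. If only the fine grains stay ordered, pursue thinner starting crystals and determine the usable thickness experimentally.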